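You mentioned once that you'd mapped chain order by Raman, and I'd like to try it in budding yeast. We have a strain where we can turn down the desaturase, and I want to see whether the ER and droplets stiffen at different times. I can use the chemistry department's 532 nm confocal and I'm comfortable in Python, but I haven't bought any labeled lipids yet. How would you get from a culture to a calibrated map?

I'd use palmitate-d31 and calibrate its C–D band shape against standards of known phase. The 2000 to 2300 cm⁻¹ region avoids protein interference, and the band near 2100 narrows as chains order. While you wait for the label, try droplets using the 2880/2850 ratio for order and 1655/1440 for unsaturation.

Grow cells to early log phase in synthetic medium, since YPD fluoresces. Start with 50 to 100 µM label in 1% Tergitol NP-40 for two hours, avoiding Tween 80, which supplies oleate. Turn down the desaturase with label still present, and sample at 0, 1, 2, 4 and 6 hours. Include unrepressed and unlabeled controls, because palmitate itself adds saturation stress.

Image live cells on concanavalin A coated coverslips at a fixed temperature. Try a 1.2 NA water objective, 5 to 10 mW, 200 nm steps and 0.2 to 1 second per pixel, rescanning one cell to check for damage. Check the axis against silicon daily.

For calibration, record DPPC-d62 vesicles through their transition near 37 °C, plus labeled tripalmitin in triolein, melted and crystallized, for droplets. Include standards diluted with their unlabeled counterparts, since isotopic dilution also changes band shape. For a graded series, dry DPPC-d62 from chloroform with 0 to 8 parts DOPC. Avoid free palmitate-d31 in oleic acid, which can mix unevenly and miss the band shape of ordered droplets. Yeast may differ from mammalian cells, so overlay the standards on your own spectra at the same temperature.

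In Python, remove spikes, subtract a local baseline and fit each pixel to area-normalized ordered and fluid references with scipy.optimize.nnls. Map the ordered share, mask weak pixels and inspect the residuals. Call this an apparent ordered fraction, since desaturation of the label also affects the spectrum.

The hard part is the ER, which is thinner than your focus. Average the nuclear rim away from droplets, because cortical ER blends with the plasma membrane, and locate it with a GFP marker if possible. Aim for twenty cells per time point in three cultures, then compare half-times. If the ER signal is too weak, measure isolated microsomes and droplets.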